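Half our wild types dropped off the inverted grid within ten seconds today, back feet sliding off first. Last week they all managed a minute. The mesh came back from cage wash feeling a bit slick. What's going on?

My best bet is residue on the mesh, probably detergent or rinse aid, or grease picked up in the wash. Healthy wild types don't lose that much strength in a week, and feet sliding off a surface that feels slick points to poor traction. The hind feet tend to have the less secure hold, so it makes sense that they go first.

Scrub the mesh with hot water and a little plain dish soap, rinse it very thoroughly, finishing with deionised water, then wipe with 70% ethanol and let it dry completely. Dampness alone can cause slipping, so allow for drying between mice too. Check that it is actually your original grid, since a different wire thickness or spacing changes the task considerably.

Tomorrow, try four to six wild types, including some that fell, on the cleaned mesh and, if you can, on a matching one that missed the wash. Use your usual 60 second cutoff, with at least five minutes between trials and padding underneath. If they're back to a minute, you have your answer. If they only manage the unwashed grid, replace yours with the same specification.

If they fall from both, look at how the test was run. A different handler, a faster flip or inverting before all four feet have gripped can all cause early falls, so give them a few seconds to settle and turn the grid smoothly. Mice also learn that dropping is harmless, although that looks like a deliberate release rather than sliding. Keeping the grid around 35 to 40 cm above the padding discourages it. Weigh them and inspect their paws as well, and involve the vet if you find soreness or weight loss.

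Mark today's session as an apparatus fault for every genotype, including the mice that held on, and repeat it after a couple of days' rest. From now on, I'd wash the grid by hand and keep it out of cage wash.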